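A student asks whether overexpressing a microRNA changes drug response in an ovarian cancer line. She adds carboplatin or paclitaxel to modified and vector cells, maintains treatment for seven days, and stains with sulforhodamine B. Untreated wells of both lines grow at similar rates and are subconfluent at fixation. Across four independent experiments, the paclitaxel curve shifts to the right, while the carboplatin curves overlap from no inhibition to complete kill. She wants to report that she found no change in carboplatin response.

**Question 1. When can overlapping carboplatin curves give false reassurance?**

They can mislead when the assay ends early, typically at 72 hours. The likely reason is that damaged cells arrest well before they die, so a protein stain counts them with the survivors. Consistent replicates and a paclitaxel shift would not remove that concern. A longer exposure, such as 120 hours, would be needed.

**Question 2. Does that concern apply to her plates?**

It does not. She treated for seven days, or 168 hours, which already allows several extra days for delayed death. Her untreated cells also had room to grow throughout. She has no reason to add a longer assay and can analyze these data normally.

**Question 3. What should she calculate and report?**

She should normalize each line to its untreated wells and find log[IC50(modified)/IC50(vector)] for each experiment. She then back-transforms the mean and its confidence limits. Alongside that ratio and interval, she can write, "Overexpression had no detectable effect on carboplatin sensitivity after seven days of exposure."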